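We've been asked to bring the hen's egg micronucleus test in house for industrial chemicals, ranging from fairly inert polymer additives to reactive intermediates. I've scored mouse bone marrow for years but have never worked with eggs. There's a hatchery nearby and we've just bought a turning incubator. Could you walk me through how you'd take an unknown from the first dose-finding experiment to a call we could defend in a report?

Establish your controls first, with at least three runs of solvent and cyclophosphamide at 0.05 mg/egg. Incubate White Leghorn eggs at 37.5 °C and about 70% humidity, turning until day 8. Candle, open the blunt end, dose onto the intact inner membrane, reseal and keep upright. Use 300 µL water or, for lipophilic or water-sensitive chemicals, 50 µL isopropyl myristate. Prepare reactive compounds immediately before dosing.

Range-find with a few eggs per half-log step, up to 100 mg/egg or the solubility limit. Then run at least three doses plus both controls, with 10 to 18 eggs each and at least 40% survival at the top.

On day 11, bleed a large chorioallantoic vessel, make duplicate smears and stain with May-Grünwald-Giemsa. Score 1,000 erythrocytes blind from each of six eggs per group. Unlike in marrow, they're all nucleated. Count polychromatic and normochromatic definitive cells, excluding the large, rounder primitive ones.

With valid controls, call a significant, dose-related increase beyond your historical range positive, using the egg as the statistical unit. A negative needs toxicity, or the maximum feasible dose with exposure confirmed analytically in blood or allantoic fluid. Strong toxicity below 1 mg/egg can kill embryos before micronuclei rise, so before calling such a compound negative, range-find again and retest with a single day-9 application, still sampling on day 11. Include doses beyond ten times the old limit, since older embryos may tolerate considerably more, depending on the compound. Repeat borderline results with closer spacing. The assay has no OECD guideline, so pair it with OECD 487 for regulatory work.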